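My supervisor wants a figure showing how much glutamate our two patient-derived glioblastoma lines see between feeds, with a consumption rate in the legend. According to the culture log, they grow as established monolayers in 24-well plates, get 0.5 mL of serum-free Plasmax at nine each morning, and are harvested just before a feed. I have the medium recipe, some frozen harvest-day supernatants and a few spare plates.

Joining the fresh value to the harvest value would imply that glutamate lasts all day. But each well gets only about 50 nmol, and cells like ours can take it up as astrocytes do, through SLC1A2. It could be gone by noon.

My provisional sketch will show 100 µM at nine, an interpolated 30 to 60 µM at ten, and near zero from noon onward. That means about 21 hours with little glutamate before harvest. The frozen supernatants will probably just tell me that everything was used.

Other groups' findings are mixed, so I must test the sketch on the spare plates. I will collect at 9:00, 9:30, 10:00, 11:00, noon, 15:00 and the next morning, including wells without cells to correct for drift.

For the legend, I will take the straight early descent in µM per hour, multiply by 0.5 mL and divide by mg of protein. I want several points well clear of the detection limit and a slope that survives dropping the last one. Failing that, I will sample earlier.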